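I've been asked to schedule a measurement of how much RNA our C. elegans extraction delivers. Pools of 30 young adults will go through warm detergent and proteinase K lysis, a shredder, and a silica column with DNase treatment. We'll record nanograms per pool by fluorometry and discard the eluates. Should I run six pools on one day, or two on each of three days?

Most people would worry about DNA inflating the readings, but the DNase step covers that.

What catches my eye is the incubation, since unstabilised molecules can change form while they sit. Refrigerated respiratory syncytial virus loses one shape of its F protein that way, while total F stays detectable. Similarly, this lysis fragments worm RNA, probably through nucleases that aren't yet inactivated. For full-length sequencing, I would bead-mill undigested worms.

To mislead me, though, the damage must affect what I report. Digested worms yield about as much RNA as milled ones, and mass is all we want. Nothing will be made from these eluates.

I'll keep the usual lysis and run two independently picked pools on each of three days, so that the spread includes day-to-day handling. I'll report the mean nanograms per pool with that spread.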